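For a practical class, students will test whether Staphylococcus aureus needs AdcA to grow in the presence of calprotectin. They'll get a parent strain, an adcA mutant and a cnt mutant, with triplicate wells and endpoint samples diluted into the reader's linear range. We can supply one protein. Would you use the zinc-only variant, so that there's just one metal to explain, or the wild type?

Saturated density readings often spoil class growth assays, but your dilutions take care of them. Think instead about simplifying a system by deleting one of its functions. The description gets shorter, but whatever that function suppressed becomes active in the experiment, and can alter which genes look indispensable.

With calprotectin's second site gone, manganese and ferrous iron are left in the medium. They seem to get in the way of zinc import by Cnt, whose metallophore accepts various metals, so more of the burden falls on AdcA. Your students could see both mutants struggle and write that each system is required against calprotectin. With native protein, the expected pattern is a sensitive cnt mutant and an adcA mutant that keeps up.

Give them wild type, because the variant poses a different nutritional problem and can manufacture the very requirement they're testing for. Use 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added zinc and manganese. Don't add excess manganese to get your one-metal story, since that could bring the problem back. Pilot a dose range from no effect to strong inhibition of the parent, and have students divide each strain's blank-corrected density by its protein-free value before comparing strains.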